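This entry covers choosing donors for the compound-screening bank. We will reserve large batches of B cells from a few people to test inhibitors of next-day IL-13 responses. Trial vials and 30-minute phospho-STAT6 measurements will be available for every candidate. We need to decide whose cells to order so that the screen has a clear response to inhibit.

Most people would order the highest phospho-STAT6 donors, but an occasional one fails to induce CD23, leaving little to inhibit. Donor evidence is scant, so test every candidate.

1. Culture trial cells with and without IL-13 for one day, because unstimulated CD23 falls over time.
2. Subtract the untreated from the treated CD23-positive percentage in live B cells, to isolate induction.
3. Plot induction against phospho-STAT6 and repeat mismatches, since one poor thaw could mislead.
4. If disagreement persists, order by CD23 induction, which matches the screen's purpose. Otherwise, order by phospho-STAT6.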